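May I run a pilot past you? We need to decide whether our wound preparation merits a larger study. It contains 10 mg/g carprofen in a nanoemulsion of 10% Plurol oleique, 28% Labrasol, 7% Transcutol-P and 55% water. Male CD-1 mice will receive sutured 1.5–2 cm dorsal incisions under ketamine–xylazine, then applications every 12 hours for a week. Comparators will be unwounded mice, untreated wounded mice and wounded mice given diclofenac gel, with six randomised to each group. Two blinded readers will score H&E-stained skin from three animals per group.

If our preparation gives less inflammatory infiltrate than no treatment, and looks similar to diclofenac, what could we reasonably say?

There is no drug-free nanoemulsion group, so I first wondered whether the vehicle could reduce inflammation itself, perhaps by keeping the wound moist. It could contribute, and that would matter if you were claiming that carprofen caused the improvement. Your decision, however, is whether the whole preparation deserves a larger study. The vehicle is part of that preparation, so any benefit from it counts, and untreated wounds are a suitable comparator.

You could reasonably say that, in a randomised pilot with blinded scoring, wounds treated with the carprofen nanoemulsion had less inflammatory infiltrate after a week than untreated wounds, and looked histologically similar to those given diclofenac gel. With three animals scored per group, present the individual scores and describe the finding as preliminary, with the resemblance to diclofenac being descriptive and not a demonstration of equivalence.

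That result would justify going ahead. Run the pilot as planned, and include a vehicle arm in the larger study, where you will want to know how much the carprofen adds.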